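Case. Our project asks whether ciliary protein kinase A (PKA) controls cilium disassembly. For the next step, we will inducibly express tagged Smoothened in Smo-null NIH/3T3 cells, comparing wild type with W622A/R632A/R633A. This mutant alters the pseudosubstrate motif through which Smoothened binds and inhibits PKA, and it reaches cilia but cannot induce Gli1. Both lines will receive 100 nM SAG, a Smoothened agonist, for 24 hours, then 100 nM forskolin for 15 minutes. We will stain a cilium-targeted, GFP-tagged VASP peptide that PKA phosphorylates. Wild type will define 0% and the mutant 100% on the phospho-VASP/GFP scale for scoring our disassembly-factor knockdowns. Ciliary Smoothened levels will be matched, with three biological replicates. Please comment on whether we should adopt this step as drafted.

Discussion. The scale needs wild type to give low ciliary PKA activity and the mutant to give high activity. What supports the second half? The mutant cannot induce Gli1, but that is a transcriptional outcome, integrated over hours and probably requiring deep PKA inhibition. A mutant could suppress PKA substantially and still fail that test. Here it is being asked to leave a peptide's phosphorylation unsuppressed, which is a different claim.

Poor trafficking would be one way for the comparison to fail, but the mutant reaches cilia and levels will be matched. Reporter abundance is handled by the GFP ratio. Forskolin might saturate both lines, although 100 nM is a mild dose, so I doubt that is the main problem.

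What else does activated Smoothened do? I know from Hedgehog biology, rather than from these facts, that it drives GPR161 out of cilia, removing a receptor that stimulates cAMP production through Gs. It can also couple to Gi. Neither route obviously needs the pseudosubstrate motif, and the mutant gets a full day of SAG in which to engage them. Would forskolin override this? Probably not at this dose, because it acts synergistically with Gs, so the response should still depend on which receptors remain in the cilium.

The mutant could therefore show low phospho-VASP, perhaps close to wild type, while remaining unable to induce Gli1, though findings on this vary from lab to lab. The denominator of the scale would then be small and noisy, turning modest knockdown effects into huge percentages. Matching Smoothened and running three replicates would reproduce that problem without fixing it. I think substantial suppression by the mutant is more likely than not, though I cannot predict its size.

I would not adopt the step as drafted. I would report phospho-VASP/GFP directly against control knockdown, and anchor any percentage scale within one line, using forskolin without SAG as the high reference and a PKA inhibitor as the low one. Before starting the knockdowns, I would run both lines with and without SAG to confirm that window and see where the mutant actually falls.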